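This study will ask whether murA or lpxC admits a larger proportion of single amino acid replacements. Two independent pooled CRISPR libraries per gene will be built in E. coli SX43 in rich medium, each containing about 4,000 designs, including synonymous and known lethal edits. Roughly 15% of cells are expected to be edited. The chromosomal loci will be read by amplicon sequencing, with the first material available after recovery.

**Endpoint.** Tolerance will be assessed after 15 further generations. Recovery samples contain edits that later disappear, and unequal losses between libraries could reverse a close comparison.

**Sampling.** We will sequence at recovery, after overnight expansion (generation zero), and at generations 5, 10 and 15, counted as the sum of log2(final OD/starting OD). Triplicate cultures will stay at or below OD600 0.5, with at least 4 × 10^7 cells per transfer.

**Calculation.** Reads must contain the replacement and its accompanying silent edits, and libraries will be subsampled to equal reads per variant. Tolerance equals the edits with mean counts above zero divided by the edits designed.

**Controls.** Continuing decline of lethal edits will prompt a trial of longer passaging. Extensive synonymous loss will prompt checks of depth and bottlenecks.

**Interpretation.** Dropout largely plateaus by this endpoint, although greater accuracy than early sampling has not been demonstrated. Lost variants may be viable but slow and will be described as undetected. The genes will be ranked at generation 15, with each decrease from recovery reported.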